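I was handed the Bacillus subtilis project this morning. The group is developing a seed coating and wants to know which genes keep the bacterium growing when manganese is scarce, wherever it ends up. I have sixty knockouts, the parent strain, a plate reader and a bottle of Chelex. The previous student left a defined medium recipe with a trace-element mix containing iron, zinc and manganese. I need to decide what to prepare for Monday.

Most people would remake the trace mix without manganese, and that was my first thought too. But the iron would still be there, and as little as 1 µM can restore growth to a mutant that handles manganese shortage badly. I could cross off exactly the gene I was asked to find. Perhaps iron stands in as a cofactor, though that is unproven. The evidence is also thin and isn't from Bacillus, so I need wells that check it.

I'll leave the trace mix on the shelf. My starting base will be Chelex-treated RPMI with 1% casamino acids, given only 1 mM MgCl₂ and 100 µM CaCl₂. The overnight cultures go in that too, so they don't bring a store of metal along when I dilute them 1:100.

Each strain then gets plain base, manganese alone, iron alone and zinc alone, each at 1 µM, plus a replete well with all three.

Will Bacillus grow in something so lean? I'll pilot it first and try to borrow a known sensitive mutant, because the parent can't tell me whether a defect is being concealed. If the parent hardly grows, I'll find the smallest supplement that gives a usable reading and make sure the control mutant still lags.

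For scoring, I'll subtract blanks and take R as knockout density over parent density, before the curves flatten. I'm after R below one in base and nearer one with manganese. If iron fixes it as well, the strain stays on my list.

I still can't call those genes manganese-specific. For that, I'll see whether each defect deepens without the manganese importers, using the importer-deficient parent as the comparator. Then I'll measure cellular manganese alongside a starvation reporter, since normal content with a louder signal would point to demand instead of uptake. Finally, I'll vary the carbon source and add oxidative stress, because either could change the answer.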